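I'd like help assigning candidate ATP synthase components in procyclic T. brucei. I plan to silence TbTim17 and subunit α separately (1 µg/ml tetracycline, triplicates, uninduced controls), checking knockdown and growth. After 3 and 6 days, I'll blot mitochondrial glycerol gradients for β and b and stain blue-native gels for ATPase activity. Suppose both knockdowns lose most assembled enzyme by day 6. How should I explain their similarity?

The two knockdowns would most likely reach the same endpoint by different routes. Silencing α removes a structural part of the enzyme, whereas silencing TbTim17 cuts off the supply of its parts. The similarity would not make TbTim17 an ATP synthase component.

Subunit α forms the catalytic F1 head with β, so without it new heads cannot assemble. TbTim17 is the core of the inner membrane protein translocase. Nearly all ATP synthase subunits, including α, β and b, are nuclear-encoded and must be imported. In either knockdown, existing enzyme is then diluted by division and turnover. Even three or four doublings without replacement would leave only about a tenth as much per cell, so six days is ample. Your gradients and activity gels would register both failures as a loss of assembled enzyme.

The useful distinction is how widely the damage extends. Blot the same samples for unrelated imported proteins, such as cytochrome oxidase subunit IV and mitochondrial Hsp70, loading equal cell equivalents. TbTim17 depletion should reduce a range of them and may cause precursors to accumulate, while α depletion should be more selective for ATP synthase. Give most weight to day 3 or earlier, before poor growth adds secondary effects.

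For assigning candidates, treat TbTim17 as your example of indirect loss. Membership needs physical evidence, such as comigration with the complex and reciprocal copurification with β or b.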